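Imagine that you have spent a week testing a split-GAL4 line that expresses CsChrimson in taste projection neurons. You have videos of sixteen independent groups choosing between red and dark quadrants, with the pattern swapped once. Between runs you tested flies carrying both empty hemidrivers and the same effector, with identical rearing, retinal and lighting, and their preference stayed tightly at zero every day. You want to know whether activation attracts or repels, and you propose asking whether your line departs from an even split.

The detail that matters is that the matched empty split-GAL4 flies sat tightly at zero. Such controls can be attracted to red light, even where empty conventional GAL4 controls are indifferent. When that happens, a test against zero is off by the whole control preference, and an aversive line can appear to do nothing. But that attraction has never been established as universal. You measured the proper genotype, on the same days and under the same conditions, and it was absent. An even split is a sound reference here, so go ahead.

First, before looking at your line's scores, decide how small a preference you would consider unimportant.

Second, count flies during the last five seconds of each light period. For each frame, take the number in lit quadrants, subtract the number in dark quadrants, and divide by the total.

Third, average within each period and then across the two periods, which cancels a fixed liking for one part of the arena. You now have sixteen values. Your sample size is sixteen because flies sharing an arena are not independent replicates.

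Fourth, find the mean and standard deviation. Divide the standard deviation by four, the square root of sixteen, to get the standard error. The mean divided by that error is your t statistic, with fifteen degrees of freedom. The 95% confidence interval extends 2.13 standard errors to either side of the mean.

Fifth, read the interval. If it is entirely positive, you have approach, and if it is entirely negative, you have avoidance. If it fits inside your chosen margin, any effect is too small to matter. A wide interval spanning zero leaves the question open.

Finally, plot the control time course beside the experimental one so that readers can see why zero was reasonable. As with any hit, try another driver for the same cells and check the brain and nerve cord for stray expression.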